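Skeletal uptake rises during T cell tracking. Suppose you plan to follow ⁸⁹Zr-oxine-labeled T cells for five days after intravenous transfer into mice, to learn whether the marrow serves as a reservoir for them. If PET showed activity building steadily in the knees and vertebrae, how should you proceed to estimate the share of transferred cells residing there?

Do not convert that uptake directly into cell numbers. With oxine-labeled mesenchymal stem cells, released ⁸⁹Zr is known to accumulate in bone and mimic homing, and deferoxamine removes nearly all of that signal in about three days. Plan on chelation here too, with a pilot because the cell type differs.

Culture labeled T cells for five days with and without deferoxamine, measuring viability and radioactivity in both cells and medium. Then pilot it in mice, giving 50 mg/kg intramuscularly 30 minutes before transfer and three times daily afterward, beside animals that receive no chelator. Judge the effect from day 3 onward, since the drug does little in the opening hours. At necropsy, count flushed marrow and bone separately, and enumerate donor T cells by flow cytometry.

If the drug impairs viability or label retention, try a lower exposure or base the estimate on direct cell counts. If the cells tolerate it and the remaining signal matches those counts, give deferoxamine throughout the main experiment and retain an unchelated comparison group.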